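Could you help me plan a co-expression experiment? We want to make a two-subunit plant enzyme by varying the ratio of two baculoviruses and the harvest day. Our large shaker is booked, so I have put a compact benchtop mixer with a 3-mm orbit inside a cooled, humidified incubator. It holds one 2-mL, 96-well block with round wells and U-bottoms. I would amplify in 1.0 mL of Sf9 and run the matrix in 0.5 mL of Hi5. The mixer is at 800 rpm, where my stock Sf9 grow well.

The most valuable change is to run the mixer at 1,200 rpm. Its orbit and your block call for that speed just as they would in a large shaker. Your stock Sf9 are a poor guide, because Hi5 are bigger and infected Sf9 swell. A 25% gain in diameter makes a cell sink about 1.6 times as fast. At 800 rpm, settling could weaken either virus stock and pass for an effect of ratio or harvest day.

First, check in the manual that 3 mm is the orbit's diameter. Use 1,200 rpm from cell growth and transfection through amplification and expression, with no reduction after adding virus. Acceleration scales with speed squared, so your present setting delivers less than half as much.

Second, cover the block with a breathable membrane and hold it at 27 °C and about 70% relative humidity. Schedule the last harvest by about day four, or evaporation will confound your time course.

Third, run a pilot with Hi5 at 0.5 mL and visibly swollen, infected Sf9 at 1.0 mL. Look for deposits the moment the mixer stops. Count a sample from near the surface, then another after resuspending. An increase means the cells had settled. This matters because the recommended speed has not been widely tested.

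Fourth, if you want to tune it, run 1,000, 1,200 and 1,400 rpm in turn. No ceiling has been established, so require good viability and a dry membrane as well as clear well bottoms. Revalidate if you change the orbit, use square wells or go outside 0.5 to 1.0 mL.

Fifth, titer both stocks and compare titers and enzyme yield with flask controls. Investigate settling before attributing scatter to either virus. If your viruses carry a fluorescent marker, use it to spot weak wells, which a second amplification can improve. You can then run the full matrix.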